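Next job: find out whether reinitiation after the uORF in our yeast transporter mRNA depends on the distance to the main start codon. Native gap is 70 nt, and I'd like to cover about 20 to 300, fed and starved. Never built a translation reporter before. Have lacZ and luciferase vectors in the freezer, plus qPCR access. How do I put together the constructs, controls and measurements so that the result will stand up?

I'd use firefly luciferase, with the full native leader behind a constitutive promoter such as TEF1, preserving the transcription start and main start codon context. Integrate at one locus, or use a CEN plasmid for speed, with separately expressed Renilla as a reference. Your lacZ vector also works, but the stable enzyme masks rapid changes.

Make gaps of 20, 40, 70, 120, 200 and 300 nt. Keep the uORF, its upstream sequence and about 10 nt at each end of the gap unchanged, since these influence reinitiation. Use nested, unstructured spacers without AUGs or good near-cognate starts. Exclude UCC and ACCAC from the added sequence and its junctions too. Designing against base pairing can enrich these C-rich motifs, which may repress yeast translation and mimic a distance effect as they accumulate with length. Repeat three lengths, including 70, with unrelated sequence under the same rules to separate distance from sequence effects, and sequence every construct.

Pair each length with a uORF start codon mutant, and report expression as a fraction of that partner. Motif effects on reinitiation are uncertain and may not cancel in this ratio, so recheck the spacers if the partners themselves fall steeply with length. At short, native and long gaps, also remove stops so the uORF overlaps luciferase out of frame. The remaining signal estimates leaky scanning, and the excess with the normal uORF supports reinitiation. Include a strain without reporter for background.

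Grow at least three independent transformants to an OD600 of about 0.5, split into fed and starved cultures, and repeat on three days. For amino acid starvation, try 0.5 µg/mL sulfometuron methyl in medium lacking isoleucine and valine, or 10 to 40 mM 3-AT without histidine in a His+ strain. Pilot 1, 2 and 4 hours with the native construct. A GCN4 reporter confirms starvation, and a gcn2 deletion tests the mechanism. Read lysates within the linear range, using an injector or glow substrate.

Measure reporter mRNA from the same cultures, with no-RT controls and two references stable under starvation. Report activity, mRNA and their ratio, because uORFs can trigger nonsense-mediated decay. If mRNA varies much, repeat key constructs in a upf1 deletion. Finally, check by 5′ RACE in both conditions that long spacers haven't created transcripts starting after the uORF, which would mimic improved reinitiation.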